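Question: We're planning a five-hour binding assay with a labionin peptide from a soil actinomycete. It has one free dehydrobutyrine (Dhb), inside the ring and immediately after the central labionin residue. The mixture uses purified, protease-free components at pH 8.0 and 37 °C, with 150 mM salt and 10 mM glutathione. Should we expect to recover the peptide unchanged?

Best answer: Most people would ask about proteolysis, but your components are protease-free.

I'd look at the weak electrophile held in a ring and bathed in nucleophile. Ring closure can alter a group's geometry and reactivity, so looking buried doesn't make it inert. If glutathione adds to your Dhb, you will overestimate the intact peptide present and may assign the adduct's binding behaviour to it.

In one scaffold, labionin strongly activates Dhb at this site despite the quaternary carbon beside it, probably through distortion. Mild β-mercaptoethanol treatment converts over 70% in five hours and spares the linear version. With another peptide and a bulkier thiol, that is grounds for suspicion only.

Before measuring binding, incubate 10 µM peptide in your buffer with and without glutathione. Check by LC-MS at one and five hours for a gain of about 307 Da. A single growing adduct needn't mean defective rings, but it does mean you should omit the glutathione or shorten the assay until conversion is negligible.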